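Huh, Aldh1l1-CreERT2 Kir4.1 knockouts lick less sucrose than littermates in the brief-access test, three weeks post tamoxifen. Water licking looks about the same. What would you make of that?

My best bet is a real drop in sucrose responsiveness, but it could originate in either the brain or the tongue. Normal water licking argues against a gross motor problem, although thirsty mice licking at ceiling can hide a mild one.

- Reduced motivation or altered central taste processing is the leading possibility, since astrocytes lose Kir4.1 throughout the brain. Reward circuits would tend to affect palatable nonsweet stimuli too.
- A peripheral taste defect deserves an early check. Kir4.1 is also found in glial-like taste bud cells and satellite glia, and this driver can recombine outside the CNS, including in sensory ganglia. I wouldn't assume taste buds are either hit or spared.
- The knockouts may be less hungry or mildly unwell. Kir4.1 loss can cause seizures and motor problems, and sucrose licking is sensitive to both health and deprivation state. Compare weight, food intake and interlick intervals.

Start with the lick files you already have. Fewer initiated trials suggests motivation, a rightward concentration shift with a normal maximum suggests reduced sensitivity, and longer intervals within bursts suggest a motor problem. A lower maximum alone is ambiguous.

Next, run roughly 10 to 1,000 mM sucrose in randomized 5 to 10 second trials, with matched mild food restriction and free access to water. Add sucralose and Intralipid sessions, then test quinine and NaCl under water restriction. Loss of both sweeteners with normal fat licking points toward sweet taste, while reduced licking for everything palatable favors motivation. Make sure the littermates also received tamoxifen, and include Cre-only controls if you can.

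At collection, keep the tongue and the geniculate and petrosal ganglia along with the brain, and compare Kir4.1 staining between genotypes, ideally alongside a Cre reporter. If the location remains unclear, chorda tympani recording is the most direct test. A reduced sucrose response implicates the periphery, while a normal one would justify local deletion in the brain.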